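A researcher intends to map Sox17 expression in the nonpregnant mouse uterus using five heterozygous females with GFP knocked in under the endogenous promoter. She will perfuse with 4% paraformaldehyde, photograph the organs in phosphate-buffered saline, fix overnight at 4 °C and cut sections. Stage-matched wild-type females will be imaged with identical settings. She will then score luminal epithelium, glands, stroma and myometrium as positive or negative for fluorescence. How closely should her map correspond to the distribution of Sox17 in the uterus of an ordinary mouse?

The label is the first thing I would consider. GFP reports transcription from the Sox17 locus, and it can outlast the protein or miss regulation after transcription. The insertion also presumably leaves only one working copy. These things could alter brightness or blur changes across the oestrous cycle, but to spoil her map they would have to switch a whole compartment from positive to negative or the reverse. A knock-in retains the native regulatory setting, and heterozygotes still form all four compartments, so an error that large is unlikely.

Then there is the handling. Buffered paraformaldehyde dims GFP somewhat, but it also holds this soluble protein in place, and fluorescence ordinarily survives overnight fixation in the cold. Phosphate-buffered saline keeps it at a favourable pH. Solvent dehydration and hot paraffin could remove much of the signal, so she should cut frozen or vibratome sections, as is usual for native GFP. With those, only very weak expression risks being missed.

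Fixation also adds green autofluorescence, on top of that from uterine eosinophils, macrophage pigment and connective tissue. This could make stroma look positive, but her stage-matched wild types undergo the same treatment and imaging, so they will show what to discount. Perfusion helps by clearing blood.

I would expect her map to correspond closely to ordinary Sox17 distribution at the level she is scoring. Luminal and glandular epithelium should be positive, while stromal cells and myometrial muscle should be essentially negative. Some vessels within those layers may fluoresce because endothelium expresses Sox17, and she should record them separately. Antibody staining of a few wild-type sections would be useful confirmation, particularly if she later wants to discuss protein levels or individual cells, but the plan is sound for this purpose.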